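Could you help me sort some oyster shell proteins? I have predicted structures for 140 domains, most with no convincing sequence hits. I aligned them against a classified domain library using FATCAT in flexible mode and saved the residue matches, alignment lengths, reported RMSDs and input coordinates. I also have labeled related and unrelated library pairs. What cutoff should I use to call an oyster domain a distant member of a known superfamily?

Recalculate the RMSDs before choosing a cutoff. Flexible superposition moves fragments separately, and unrelated proteins share enough short motifs to fit well that way too. FATCAT's twist penalty does not remove this problem.

Keep each alignment's N matches, but take their Cα positions from your original files. Center both matched sets to get column vectors aᵢ and bᵢ. Fit a single rotation R with the Kabsch algorithm, with outlier rejection off, and calculate RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N). Fragments that are arranged differently now count against the hit.

Process the labeled pairs identically and score s = RMSD − mN, where lower values favor homology. Choose m and the cutoff to reject the most unrelated training pairs while retaining, say, 90% of relatives. The size of the gain is uncertain, so compare both RMSD versions at equal sensitivity on held-out superfamilies, assessing hard decoys separately.

Then score your oyster hits. Inspect apparent hinge motions before rejecting a candidate, and remember that an unrelated protein with the same fold might still pass.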